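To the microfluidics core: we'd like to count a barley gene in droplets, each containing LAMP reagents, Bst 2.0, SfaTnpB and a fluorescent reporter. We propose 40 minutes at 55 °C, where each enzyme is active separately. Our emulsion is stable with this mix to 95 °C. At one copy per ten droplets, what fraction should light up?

Droplet merging would be the standard worry, but your emulsion has ample thermal margin. However, you are inferring how a coupled system behaves from its isolated parts. Partners can hinder one another, and a detector that builds up signal from little input often benefits from gentler conditions than its supplier prefers.

Loading predicts just under 10%, but I suspect you would see far fewer and undercount the gene. In tubes with Bst 3.0, SfaTnpB gives no signal at 55 °C despite amplification, for reasons still unresolved. Your polymerase and format need their own check.

The best setting may be below both LAMP's normal window and the nuclease's individual limit, since detection requires less DNA than a gel reveals. Please send complete mix and blanks for a 42–54 °C scan, which we'll score by reporter fluorescence. We'll also test whether primers and polymerase inhibit cleavage, and dilute them if so. The tube optimum, 46–48 °C, is our first guess, and we'll check the resulting counts against digital PCR.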